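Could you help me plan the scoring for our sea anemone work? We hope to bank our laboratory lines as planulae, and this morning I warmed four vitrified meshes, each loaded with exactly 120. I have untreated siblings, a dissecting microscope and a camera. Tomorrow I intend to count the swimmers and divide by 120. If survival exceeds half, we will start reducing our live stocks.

That quick percentage could count one planula several times. Vitrified coral larvae can apparently break into pieces that swim like normal, smaller larvae. Whether anemones do is uncertain, so check before reducing stocks.

Count only normally shaped, directional swimmers. Photograph about 100 at random, plus 100 untreated siblings, against a scale. Calculate each volume as (4/3)πb²c, with b half the length and c half the width. Report the median volume ratio beside your percentage. If treated swimmers are much smaller, that percentage is only an upper bound on whole-larva survival.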